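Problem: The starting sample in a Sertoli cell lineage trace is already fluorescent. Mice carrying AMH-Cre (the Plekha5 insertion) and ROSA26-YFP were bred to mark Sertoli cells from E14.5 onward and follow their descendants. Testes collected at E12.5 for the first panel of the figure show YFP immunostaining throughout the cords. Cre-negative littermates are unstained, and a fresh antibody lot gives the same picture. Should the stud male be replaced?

Keep him for now. This line can label essentially all Sertoli cells by E12.5, with a floxed target's protein disappearing about a day later. The usual E14–15 date shows only that recombination has happened by then. Collect E11.5 embryos, sex them by PCR, and score the fraction of Sertoli cells expressing YFP at each stage. Report onset as an interval if E11.5 is negative; otherwise, write "by" your earliest labeled stage and sample earlier. Evidence is limited and laboratories differ, so establish the date in your own colony.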